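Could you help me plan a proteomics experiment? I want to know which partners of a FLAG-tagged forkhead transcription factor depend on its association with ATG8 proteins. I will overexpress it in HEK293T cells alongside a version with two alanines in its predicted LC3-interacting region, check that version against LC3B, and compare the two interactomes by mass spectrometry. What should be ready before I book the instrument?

Differential partner lists come from whatever your mutation disrupts, so any remaining ATG8 binding can hide dependent partners. Overexpressed in human cells, double-alanine LMX1B binds LC3B weakly yet binds four of the six ATG8 paralogs almost normally. Your factor might too.

Counting the motif's aromatic residue as 0, also delete −1 through +8. Pull down wild type and both mutants with all six GFP-tagged paralogs and GFP alone. Submit a mutant only if every wild-type interaction drops substantially, preferring the alanine version if both pass. If neither does, postpone the booking and seek another site.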